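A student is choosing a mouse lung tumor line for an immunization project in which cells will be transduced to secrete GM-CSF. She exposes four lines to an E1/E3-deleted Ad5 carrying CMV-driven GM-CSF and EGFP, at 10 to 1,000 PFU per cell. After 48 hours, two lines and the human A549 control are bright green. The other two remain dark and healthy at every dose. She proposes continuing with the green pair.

An E1A-intact adenovirus can enter mouse tumor cells and stall after early gene expression, so a dark culture may still contain E1A and display more MHC I and CD80.

Question 1. Could that be happening in her dark lines?

No. Her vector is E1-deleted and has no E1A gene to express. An E1A blot would be blank in green and dark lines alike, so it could not help her choose. The lack of killing is also expected from a replication-defective vector.

Question 2. Is fluorescence a sound basis for her choice?

Yes. Her project depends on transgene expression, which is what EGFP reports. The bright A549 cells show that the stock works. Whatever limits expression in the dark lines, it makes them poor candidates for delivering GM-CSF with this vector.

Question 3. What should she do next?

She should continue with the green pair, measuring the percentage of live EGFP-positive cells against mock at each dose. She should then confirm GM-CSF secretion by ELISA and use the lowest dose that gives adequate secretion with good viability.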